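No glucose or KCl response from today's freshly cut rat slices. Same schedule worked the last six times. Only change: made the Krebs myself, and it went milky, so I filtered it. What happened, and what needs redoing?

Calcium almost certainly precipitated as carbonate or phosphate, and you filtered it out. Both glucose and KCl responses need extracellular calcium.

- Remake the Krebs and every solution prepared from it, checking weights and salt hydrates.
- Dissolve everything except calcium chloride in nearly the full volume. If it's bicarbonate buffered, gas with 95% O2/5% CO2 for 15 to 20 minutes.
- Check that pH is about 7.4, then stir in calcium stock slowly. Discard any batch that clouds.

If you still have slices, give them 30 to 60 minutes in fresh low-glucose buffer and test one with KCl. A response supports the diagnosis, while none means cutting again with a colleague's proven buffer. Either way, exclude today's runs and repeat them, ideally on fresh slices.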